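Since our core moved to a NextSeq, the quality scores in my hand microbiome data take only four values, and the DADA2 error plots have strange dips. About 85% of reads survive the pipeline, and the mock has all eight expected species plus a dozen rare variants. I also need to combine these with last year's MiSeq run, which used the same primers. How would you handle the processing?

Process the runs separately, then merge the sequence tables. The four values are normal quality binning, which can distort DADA2's default error fit. Your retention and mock recovery are reassuring.

For the NextSeq run, give learnErrors an error function built with makeBinnedQualErrfun, available in recent DADA2 versions, using your four scores. On older versions, use a modified loess fit that forces error rates to decline with quality. Check that the fit follows the observed points, then rerun the mock.

Rare variants a base or two from expected sequences suggest residual errors or real differences between 16S copies, whereas unrelated taxa suggest contamination or cross-talk. Let the spurious ones guide an abundance cutoff for both runs.

Remove primers identically so that the ASVs span the same region, combine with mergeSequenceTables, then remove chimeras and assign taxonomy once. Trim poly-G tails from the NextSeq reads beforehand, and screen each run against its own blanks.

Include run in your statistical models, and ideally resequence about ten old extracts to measure its effect. If run coincides with your biological comparison, adjustment cannot separate them, so resequence both groups together.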